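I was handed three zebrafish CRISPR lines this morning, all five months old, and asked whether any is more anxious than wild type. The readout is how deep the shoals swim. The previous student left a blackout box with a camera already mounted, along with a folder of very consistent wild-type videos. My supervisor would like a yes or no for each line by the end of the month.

A quick run in the box could label a severe bottom-dweller normal, because shelter may remove its trigger. Those consistent controls cannot reassure me, since wild types may swim alike inside and out.

I will film every line and its controls both boxed and uncovered in mid-room, with the same tank and water level. I will score all thirds, as enclosure can also reveal surface-dwelling, and compare genotype differences across settings with shoals as replicates. Evidence that masking is widespread is lacking, but each "no" must exclude a meaningful effect in both places.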